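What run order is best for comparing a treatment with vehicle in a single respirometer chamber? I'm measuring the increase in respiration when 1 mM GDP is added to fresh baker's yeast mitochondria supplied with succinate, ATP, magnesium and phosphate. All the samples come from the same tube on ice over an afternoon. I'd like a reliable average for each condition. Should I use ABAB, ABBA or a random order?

ABBA is fine, but only after the response has settled. Balancing handles gradual aging, whereas this assay can change abruptly: expect GDP to give as much as roughly 2.3 times baseline on trace one, then around 1.25 times for hours. All three orders hand one condition an increment about five times too large, which can make an inert treatment look active.

Do an untreated GDP run first and present it on its own. Start vehicle runs 15–30 minutes later, noting the time since isolation. For each, subtract its baseline from the rate after GDP. When two back-to-back values agree within your ordinary repeatability, begin your ABBA blocks and average just those. Finish on an extra vehicle run to verify the level.

If the smaller response worries you, add 1 mM ADP after GDP. About twice baseline is what you should see.

Those figures come from one lab using one wild-type strain, and waiting alone hasn't been shown to be enough, so rely on your own repeated controls.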